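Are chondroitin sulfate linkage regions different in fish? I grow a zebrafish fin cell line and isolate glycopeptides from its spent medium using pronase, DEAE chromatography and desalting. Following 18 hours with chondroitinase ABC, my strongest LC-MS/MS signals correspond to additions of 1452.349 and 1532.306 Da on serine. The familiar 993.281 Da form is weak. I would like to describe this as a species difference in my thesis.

Those masses fit octasaccharides with one and two sulfates, and unfinished digestion could explain them. Nucleic acids in spent medium bind DEAE, elute with your glycans and inhibit chondroitinase ABC. Eighteen hours does not ensure that the last removable disaccharide comes off. Evidence for this comes from mammalian cell culture and is slim, so test it directly.

Take two aliquots of desalted material that has not seen the lyase. Put both in 50 mM Tris-HCl, pH 8.0, supplemented with 2 mM MgCl2 and 1 mM CaCl2, and add benzonase to one. After two hours at 37 °C, heat-inactivate and ultrafilter both, then give them equal doses of chondroitinase.

Extract the series 993.2809 + 379.1115n + 79.9568s Da, for zero to four extra disaccharides (n) and varying sulfate numbers (s). Pool all charge states, adducts and sulfate-loss ions belonging to each length.

If hexasaccharides take over after benzonase, the long stubs came from the preparation, and nuclease should become routine. Consider a biological explanation only once you have excluded inhibition.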